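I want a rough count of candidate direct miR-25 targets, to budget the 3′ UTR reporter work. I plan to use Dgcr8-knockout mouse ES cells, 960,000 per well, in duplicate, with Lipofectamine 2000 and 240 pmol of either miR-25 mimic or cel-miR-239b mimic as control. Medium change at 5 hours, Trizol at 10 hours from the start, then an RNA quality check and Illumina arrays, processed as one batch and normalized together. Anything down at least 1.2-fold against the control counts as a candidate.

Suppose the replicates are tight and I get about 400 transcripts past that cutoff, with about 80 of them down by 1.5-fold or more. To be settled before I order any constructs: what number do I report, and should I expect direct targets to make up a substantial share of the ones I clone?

If your reporters mostly came back negative despite clean arrays, the likeliest hidden cause would be that the transcripts fell downstream of real targets. Neither tight duplicates nor a control mimic can reveal that. For secondary effects to dominate, though, the mimic must load, deplete a regulator's mRNA and protein, and then let hundreds of downstream messages decay, all within ten hours. Some short-lived regulators will manage it, but direct destabilization takes only hours and has a large head start.

Nonspecific effects are the other possibility. Lipid and duplex exposure are matched by your control, and the usual artefact of displacing endogenous microRNAs from Argonaute is minimal because Dgcr8-null cells lack canonical ones. That background also leaves miR-25 sites unoccupied beforehand, giving you a good response. The control mimic will repress some transcripts through its own seed, but those would look higher in the miR-25 samples and stay off your list. Neither effect is likely to explain most of 400 decreases.

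I would report about 400 candidate direct targets, with about 80 stronger responders, and yes, expect a substantial share of those you clone to be direct. Modest changes of 1.2- to 1.5-fold are normal for microRNA targets. Before ordering, rank the list by fold change and 3′ UTR seed matches (GTGCAAT or TGCAATA), which should be clearly enriched over unchanged transcripts. Budget first for the seed-bearing members of the top 80, roughly a few dozen, each with a seed-mutant partner.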